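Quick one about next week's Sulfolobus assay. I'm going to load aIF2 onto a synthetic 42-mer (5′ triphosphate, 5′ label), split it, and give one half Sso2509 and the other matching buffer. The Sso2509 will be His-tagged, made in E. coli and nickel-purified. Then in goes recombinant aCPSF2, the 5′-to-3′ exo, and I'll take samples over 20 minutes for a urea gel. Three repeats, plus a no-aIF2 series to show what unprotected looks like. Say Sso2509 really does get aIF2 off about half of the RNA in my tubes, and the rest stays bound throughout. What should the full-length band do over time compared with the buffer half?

The full-length band counts molecules whose labelled 5′ end has not been attacked. Bound aIF2 shields that end from aCPSF2, whereas an exposed molecule loses its label with the first cut. Signal should therefore move from the 42-mer to very small products, with little or no ladder between them. The Sso2509 half contains two populations, one exposed and one protected throughout.

One concern is that E. coli ribonucleases carried through nickel purification could degrade RNA regardless of aIF2. To change the pattern, they would have to cut a substantial share of the protected molecules within 20 minutes. At the high temperature normally used for Sulfolobus enzymes, most host nucleases work poorly, so this is unlikely to dominate. A tube containing Sso2509 without aCPSF2 would reveal it, particularly if intermediate fragments appeared.

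Another is that the triphosphate could slow aCPSF2 enough to leave exposed RNA undigested. That would affect how soon the plateau is reached, and the no-aIF2 series measures the rate on this very substrate. Provided that series loses most of its band within the time course, the freed RNA should do so too. Rebinding of aIF2 could reduce the effect, but the premise already sets the net freed fraction at about half.

The full-length band in the Sso2509 half should therefore fall early, on roughly the timescale of the unprotected series, and level off near 50% of its starting intensity, while the buffer half stays close to 100%. For example, when the no-aIF2 band has fallen to 20%, the Sso2509 band should be near 60%. If digestion is slow, it will still be approaching the plateau at 20 minutes, and if loading is incomplete, both halves will share an additional early drop. It should not disappear, because the RNA still carrying aIF2 remains protected.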